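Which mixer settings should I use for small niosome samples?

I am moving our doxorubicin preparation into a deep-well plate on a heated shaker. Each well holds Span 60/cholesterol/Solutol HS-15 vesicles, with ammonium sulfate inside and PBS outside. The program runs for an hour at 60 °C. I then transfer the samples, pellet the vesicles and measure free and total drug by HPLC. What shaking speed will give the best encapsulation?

Switch off the heater and exchange the vesicles into 0.1 M Tris, pH 9.0, shortly before loading. Once the wells are mixed, agitation should add nothing.

Plates and HPLC leave the membrane chemistry unchanged. Rigid liposomes need warmth to admit doxorubicin, whereas your niosomes load better at room temperature, seemingly because heat lets their gradient run down. Going from PBS to alkaline Tris should then about double entrapment, probably because more drug is neutral and can enter.

Combine 180 µL of vesicles with 20 µL of 1 mg/mL doxorubicin in saline. Cover with foil and harvest wells at 15, 30 and 60 minutes. Pellet promptly at 4 °C, calculate 100 × (1 − free concentration/total concentration), and choose the best time.

Give some wells vesicles with Tris inside and out, since considerable uptake occurs without a gradient. Add drug-only wells to catch precipitation, and compare starting and final total peak areas for degradation. This advice rests on few preparations, so run your old program once alongside it.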